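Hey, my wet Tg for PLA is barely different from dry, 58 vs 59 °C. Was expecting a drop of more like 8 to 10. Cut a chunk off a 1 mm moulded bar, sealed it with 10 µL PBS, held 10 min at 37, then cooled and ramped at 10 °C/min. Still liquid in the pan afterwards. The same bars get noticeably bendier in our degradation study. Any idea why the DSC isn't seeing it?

Most likely the PLA is still dry inside. Water needs days to saturate a 1 mm bar at 37 °C, so ten minutes wets only the outer few tens of microns. Your degradation bars have had much longer.

Soak pieces in PBS at 37 °C to constant mass, probably three to seven days. Uptake is only about 0.5 to 1%, so weigh a whole bar to follow it. Then seal 5 to 10 mg in a hermetic pan with 1 to 2 µL of liquid, cool only to 5 °C to avoid ice, and ramp at 10 °C/min to 85 °C. The quickest check is to run a piece straight from the degradation bath today.

Use the first heating, and compare with a dry control held at 37 °C for the same time, since physical ageing shifts the apparent Tg. If a relaxation peak obscures the step, cool and reheat both in their sealed pans.

If saturated pieces still show little shift, check whether the bars are being flexed warm, and measure molecular weight by GPC, since hydrolysis can lower Tg further. Immersion DMA would measure the softening directly.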